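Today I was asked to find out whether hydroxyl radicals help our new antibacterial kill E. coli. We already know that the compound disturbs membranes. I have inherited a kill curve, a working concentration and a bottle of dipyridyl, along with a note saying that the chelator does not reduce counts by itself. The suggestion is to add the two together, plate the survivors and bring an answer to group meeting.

What would I conclude if nothing were rescued? I could say very little. Dipyridyl can be innocuous alone yet increase the radical signal, DNA breaks and death alongside a membrane-active compound. Flat survival might even hide protection offset by harm, though that is only an inference. Other labs do see protection with some compounds, so I must find out how ours behaves.

Above all, I need a radical readout from cells receiving both agents. I will cross solvent and compound with 0, 250 and 500 µM dipyridyl in three independent cultures, measuring colonies and hydroxyphenyl fluorescein by cytometry, with no-dye controls. Killing at each dose is log10(count without compound / count with compound).

If signal and killing both drop, radicals may contribute. If the signal reaches baseline and killing persists, they are probably unnecessary. If the signal holds or rises, I will report the test as inconclusive.

I will also book the anaerobic chamber, even if dipyridyl protects. Undiminished killing there, without chelator, would show that reactive oxygen is not required.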